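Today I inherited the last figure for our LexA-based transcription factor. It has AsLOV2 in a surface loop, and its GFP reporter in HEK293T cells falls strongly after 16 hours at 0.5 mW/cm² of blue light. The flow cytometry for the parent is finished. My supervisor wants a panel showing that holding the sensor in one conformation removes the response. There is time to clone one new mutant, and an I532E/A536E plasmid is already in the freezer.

Everything depends on which mutant I clone, and I choose Q513L, checking its position against full-length phototropin numbering. C450V is the familiar option, but preventing the adduct does not guarantee silence. After a night of light, it may retain a response of tenfold or more and also be weaker in darkness. Flavin photoreduction might explain the response, though nobody should treat that as settled. C450A targets the same chemistry, whereas Q513L interferes with transmission to the Jα helix.

The freezer plasmid needs caution as well. Loosening that helix gives only a partial lit state, so I should allow for a similarly large response from I532E/A536E.

My bench plan is as follows.

1. I will transfect replicate wells with Q513L, I532E/A536E, the parent and the factor with no insertion, and leave some cells plain.
2. I will split them between darkness and the same 16 hours at 0.5 mW/cm². A quick exposure could miss a response that builds overnight.
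3. I will use cytometer settings that span the parent's brightest and dimmest outputs for all samples.
4. I will take autofluorescence from the plain cells and compute (dark − background)/(light − background).
5. I will call Q513L locked only if the ratio is close to one and its GFP is about as bright as the dark parent's. Two equally dim samples could simply mean that I killed the protein.
6. If a mutant changes with light and the factor with no insertion holds steady, I will suspect leftover switching rather than damaged cells.

Should we later need lit-state measurements minutes after the LEDs go off, I will pre-illuminate V416L, which needs over an hour to recover, having first checked that it reaches lit-state output in cells. A gel shift cannot validate any of these, because expression can greatly amplify small affinity differences.

This advice rests on one construct, and results elsewhere are mixed. My own reporter measurements must decide whether Q513L belongs in the figure.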